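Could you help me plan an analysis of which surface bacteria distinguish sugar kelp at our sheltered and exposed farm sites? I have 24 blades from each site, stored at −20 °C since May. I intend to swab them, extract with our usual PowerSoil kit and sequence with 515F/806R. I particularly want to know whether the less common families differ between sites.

Your primers also amplify chloroplasts. Swabbing ruptures kelp cells, and bead-beating kits can add to the chloroplast carryover, costing you the reads needed to detect uncommon families. Change the recovery first, which is possible even after freezing.

Thaw 1.5–5 g per blade, avoiding the growth zone. Shake similar pieces in sterile phosphate-buffered saline with 1% BFR Peroxyvir, a detergent–enzyme biofilm remover, for two hours at 25 °C and 180 rpm. Clear debris at 300 × g for 15 minutes, then spin the supernatant at 10,000 × g for 10 minutes at 4 °C.

Try the bead-free QIAamp Fast DNA Stool kit on the pellet. With alginate-rich kelp, removing inhibitors matters more than yield.

Evidence covers few species, so pilot triplicate pieces with reagent blanks. Measure the chloroplast fraction, f, and order your target bacterial depth divided by (1 − f).

Process both sites identically in mixed batches, because recovery methods shift abundances. Then remove organelle reads and test family differences with blades as replicates, correcting for multiple testing.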